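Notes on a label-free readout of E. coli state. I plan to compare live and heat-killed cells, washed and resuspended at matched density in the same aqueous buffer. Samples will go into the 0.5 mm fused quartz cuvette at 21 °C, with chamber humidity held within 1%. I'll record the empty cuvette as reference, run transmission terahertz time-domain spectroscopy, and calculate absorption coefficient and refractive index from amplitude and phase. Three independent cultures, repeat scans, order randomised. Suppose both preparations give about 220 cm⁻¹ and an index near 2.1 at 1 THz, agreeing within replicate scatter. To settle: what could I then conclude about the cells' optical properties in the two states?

The first thing I would compare those numbers with is water, which at room temperature and 1 THz has an absorption coefficient of roughly 220 cm⁻¹ and an index near 2.1. Your empty-cuvette reference leaves the buffer's whole contribution in the result, so you would be reporting essentially what buffer alone should give.

How much could the cells contribute? Taking roughly one femtolitre per cell, even 10¹⁰ cells per millilitre occupy only about 1% of the volume, and around 70% of each cell is itself water. At that density, a 10% difference in the cells' own absorption would shift the suspension by about 0.2 cm⁻¹, or 0.1%. Replicate scatter will probably be nearer a percent or more, and a small temperature drift could rival that signal. You would need something approaching a packed paste for moderate cellular differences to show, and values so close to water give no sign that you are in that regime.

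The path length also limits precision. At 220 cm⁻¹, 0.5 mm transmits about e⁻¹¹ of the power, or 0.4% of the field amplitude. A good spectrometer can measure that, so it need not invalidate your values, but check that 1 THz is comfortably above your noise floor. Humidity control and randomisation cannot recover the missing cellular contrast.

You could conclude that the two suspensions are indistinguishable under these conditions and that both look like water. You could not conclude that live and killed cells have the same optical properties, or assign either value to the cells, because quite different cells would give this same result. To pursue it, measure buffer in the same cuvette and run a concentration series of known cell volume fraction, extending to packed cells, with a path of about 0.1 mm or attenuated total reflection. Compare states only once the cells are distinguishable from buffer, and match water content, since heating changes both packing and leakage.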